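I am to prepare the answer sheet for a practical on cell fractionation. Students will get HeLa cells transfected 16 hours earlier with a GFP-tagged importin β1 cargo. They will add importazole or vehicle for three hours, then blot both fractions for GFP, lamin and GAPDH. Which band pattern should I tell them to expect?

Predicting simple redistribution assumes that the drug spares whatever generates the signal. When that step suffers, readings sink regardless of the process under test. Strong peroxide, for example, darkens a luciferase sensor of DNA damage, possibly through oxidation, although the damage signal is present.

Our signal comes from transient expression, which importazole can lower within three hours. Students awaiting a stronger cytosolic band might decide that import was never blocked.

I will predict a clearly weaker nuclear band, perhaps halved, and possibly a slightly weaker cytosolic one. Each group will also treat a non-nuclear GFP fusion with the same promoter, and claim blocked import only if nuclear loss exceeds the general decline. As this varies between labs and proteins, I will first check drug and vehicle whole lysates of both constructs.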